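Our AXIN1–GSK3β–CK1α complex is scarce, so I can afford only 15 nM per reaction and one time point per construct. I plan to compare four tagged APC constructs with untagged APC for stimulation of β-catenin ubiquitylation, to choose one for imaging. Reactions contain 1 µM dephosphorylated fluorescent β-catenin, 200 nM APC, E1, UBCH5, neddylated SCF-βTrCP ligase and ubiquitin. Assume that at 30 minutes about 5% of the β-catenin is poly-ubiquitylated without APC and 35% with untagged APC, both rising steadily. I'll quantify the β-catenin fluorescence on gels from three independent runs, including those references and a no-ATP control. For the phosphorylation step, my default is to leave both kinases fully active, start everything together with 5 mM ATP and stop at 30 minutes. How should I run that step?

The main question is whether phosphorylation should run alongside ubiquitylation or be completed beforehand. With only 15 nM kinase complex for 1 µM β-catenin, it could well be rate-limiting. However, the assumed conversions correspond to 50 nM product without APC and 350 nM with it, or at least 3 and 23 substrate molecules per complex. The complex is therefore turning over, and APC gives a sevenfold window. Helping it capture, phosphorylate and pass on β-catenin is part of the function a tag might damage, so pre-phosphorylating the substrate could conceal a relevant defect.

APC is itself a substrate for these kinases, and its phosphorylation strengthens β-catenin binding. A simultaneous start could therefore produce a lag that dominates a single time point. Yet both references are rising steadily, and a tag that appreciably delayed APC activation would be a fair reason to reject that construct. Preincubation offers little here, while inhibiting either kinase would interrupt the turnover that generates the signal.

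Saturation of the endpoint would also obscure differences, but 65% of the substrate remains unconverted and the reaction has not plateaued. Even ten phosphates and twenty ubiquitins on every β-catenin would use only about 30 µM of the 5 mM ATP. A construct with half the normal stimulation should give roughly 20% conversion, which three independent runs can reasonably be expected to distinguish from 35%, although differences of a few points should be treated as ties.

Finally, APC is in excess over the AXIN1 complex, so a modest loss of affinity could go unnoticed. That limits the claim to normal stimulation at 200 nM APC, but no rearrangement of the phosphorylation step would remove this limit. Nor will the endpoint reveal which step a tag impairs, but choosing a construct does not require that. The no-APC and untagged references set the scale, and the no-ATP lane supplies the gel background.

None of these concerns justifies spending scarce complex on a different design. Leave both kinases fully active, start everything together with 5 mM ATP and stop at 30 minutes, as planned.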